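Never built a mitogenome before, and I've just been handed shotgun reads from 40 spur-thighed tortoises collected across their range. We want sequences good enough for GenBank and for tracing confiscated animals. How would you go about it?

I would assemble each tortoise de novo with GetOrganelle, then check it by mapping the reads back. Testudo graeca lineages are divergent enough that relying on one reference can bias the variable regions you need for tracing. Try two or three samples first.

1. Trim adapters with fastp, keeping quality trimming light.
2. Run GetOrganelle with -F animal_mt and a published T. graeca mitogenome as the seed. Start with 5 to 10 million read pairs and aim for at least 50x mitochondrial depth. Blood may need many more reads because its nucleated red cells dilute the mtDNA.
3. Inspect the graph in Bandage, expecting a circle of roughly 16 to 19 kb. Control region repeats may prevent closure, in which case submit the sequence as partial.
4. Rotate each circle to start at tRNA-Phe and map its reads back with BWA-MEM. Mask bases below 10x or about 80% agreement. Clusters of mixed bases suggest nuclear copies of mtDNA, while mixtures throughout suggest contamination.
5. Annotate with MITOS2 using genetic code 2, and check every protein translation. Many turtles have a genuine extra base in ND3, so annotate that frameshift as an exception if the reads support it. Incomplete stop codons are also normal.
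6. Align with MAFFT and build an IQ-TREE phylogeny. Make a cytochrome b tree too, since published sequences cover many more localities.
7. Submit to GenBank with feature tables, localities, collection dates and voucher details, and deposit the reads in SRA.

If assembly fails, try NOVOPlasty. For degraded or shallow samples, map to your closest finished assembly instead, ideally from the same lineage, since a distant reference can add false mixed bases. Long reads are worthwhile only if you need the repeats resolved.

For tracing, expect to identify a maternal lineage and broad region. Test this by removing each known animal from your panel and assigning it blind. Finer origins, hybrids and claims of captive breeding need nuclear markers, so keep the remaining reads.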